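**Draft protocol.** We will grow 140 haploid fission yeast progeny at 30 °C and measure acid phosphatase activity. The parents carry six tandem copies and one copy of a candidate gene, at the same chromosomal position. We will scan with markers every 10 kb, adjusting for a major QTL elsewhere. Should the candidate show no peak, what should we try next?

**Comments.** This design infers the size of an array from its parental origin. Repeat units can be lost or added without any change in flanking markers, leaving offspring of one haplotype with assorted dosages.

That is only a suspicion for this array, but losses from the six-copy haplotype would flatten its peak and could get a contributing gene discarded. Extra markers would not help. Keep a pellet from each assayed culture, and proceed as follows.

1. Measure copies in all 140 by quantitative PCR.
2. Plot counts by haplotype, looking for departures from six and one.
3. Fit activity to copies, major-QTL genotype and their interaction.
4. Report the dosage slope and confidence interval in each background, and drop the candidate only if both exclude a meaningful effect.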